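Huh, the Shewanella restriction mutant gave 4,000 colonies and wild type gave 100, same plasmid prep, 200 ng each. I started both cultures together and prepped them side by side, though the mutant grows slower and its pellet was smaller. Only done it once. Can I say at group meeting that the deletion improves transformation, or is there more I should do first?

You can show it as a promising first result: "The mutant gave 40-fold more colonies in one experiment, and I'm repeating it." That is a large effect in the direction you'd expect from removing restriction, so my bet is that it's real.

The main catch is growth phase. The slower mutant was probably harvested at a lower OD, which can change competence considerably. Having fewer cells would, if anything, count against it, but the two preps weren't equivalent.

Repeat with three independent cultures per strain, starting the mutant earlier so that you harvest at the same OD, and resuspend to equal density. Keep the DNA amount and recovery identical, include no-DNA controls, and plate dilutions with and without antibiotic. You can then report transformants per µg and per surviving cell. Streak a few colonies and check for the plasmid too.

To show that restriction is the reason, compare your E. coli prep with the same plasmid isolated from wild-type Shewanella. That DNA carries the host's methylation, so the gap between strains should largely close. You can prepare it from one of the 100 colonies you already have. If the gap persists, complement the deletion and look for a second mutation, particularly given the slow growth.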